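See labelled axons arriving at their target in a tadpole's brain, and you might pronounce guidance normal. But many can be stalled at a turn along the way, because arrival describes only those that got through. Comparing the tract's width beyond the turn with its width at the turn reveals the thinning. Any score that a remnant can earn will overlook partial loss.

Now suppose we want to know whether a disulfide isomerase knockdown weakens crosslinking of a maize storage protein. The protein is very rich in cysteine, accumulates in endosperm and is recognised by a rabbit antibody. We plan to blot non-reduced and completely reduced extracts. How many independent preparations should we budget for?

Before counting, ask whether a remnant could earn this score too. A few axons are enough for arrival, and one disulfide is probably enough to keep a subunit in an oligomer. If so, both lines could run entirely as oligomers, and no number of replicates would stop you from overlooking the enzyme's contribution.

Unlike the anatomist, you cannot just remeasure the picture. You need differently treated samples, since partial reduction should release lightly linked subunits first. So budget for a pilot. Block thiols with N-ethylmaleimide at extraction, and try both lines in 0, 1, 4, 10 and 30% β-mercaptoethanol, identically heated. Go that high because a standard reducing dose may leave such proteins partly linked. Fix a dose where the control shows both monomer and oligomer, and set your replicate number from the variation between preparations at that dose.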